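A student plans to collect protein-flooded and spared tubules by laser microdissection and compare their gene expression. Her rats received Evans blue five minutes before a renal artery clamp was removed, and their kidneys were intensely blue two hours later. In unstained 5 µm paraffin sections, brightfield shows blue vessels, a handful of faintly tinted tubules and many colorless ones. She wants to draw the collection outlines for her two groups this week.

Images like these arise when dye circulates with returning blood, escapes on albumin, and is then viewed in a thin slice of processed tissue. Blood stays visibly blue, while escaped dye may not show.

**1. Can colorless tubules form her spared group?**

They cannot be chosen on that basis. Many may contain albumin, so she would compare flooded tubules with other flooded tubules and blur any expression difference. Blue vessels only mark where blood returned.

**2. How should she draw the outlines?**

She should immunostain a neighboring section with anti-albumin, a peroxidase secondary and diaminobenzidine, after quenching endogenous peroxidase. Brown lumens or diffusely brown cytoplasm define flooded tubules, while vessel contents and small reabsorption droplets do not count. She then transfers positive and negative outlines to the collection slide, matching zone and segment and using areas with blue capillaries.

**3. What should she verify before cutting?**

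Nonischemic tissue should stain lightly, and no-primary and chromogen-only slides of injured kidney should exclude color caused by hemoglobin. Because the dye's invisibility is thinly documented, she should also check whether albumin-positive tubules look colorless on her unstained slides.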